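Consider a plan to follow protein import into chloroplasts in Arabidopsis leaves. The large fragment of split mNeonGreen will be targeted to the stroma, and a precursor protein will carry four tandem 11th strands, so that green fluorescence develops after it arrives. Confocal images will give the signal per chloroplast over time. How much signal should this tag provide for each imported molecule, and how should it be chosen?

Background-corrected fluorescence is proportional to the number of tagged molecules in the stroma, times the mature fluorophores per molecule, times the light from each. Predicting fourfold signal assumes that four strands quadruple the middle term and leave the others alone.

That prediction fails for native mNG3A on histone H2B in HeLa cells, where four strands deliver about 1.3 times the signal of one. In leaves, the gain therefore needs measuring.

Express one-copy and four-copy precursors with matched promoters, large-fragment supply and a reference fluorophore. Subtract autofluorescence using untagged leaves. Dividing by the reference corrects for differences in delivery, giving:

G = (green/reference for four copies) ÷ (green/reference for one copy).

If G is low and the tag is mNG3A, the edits that work in mammalian cells are worth trying. Cut Asp-Met-Met from every repeat and substitute one or two aspartates, with or without tyrosine 12. Compare these as four-copy arrays against the native one.

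Keep the native tag if G exceeds about two. Otherwise, choose the brightest variant that improves on it and reaches the stroma without aggregating.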